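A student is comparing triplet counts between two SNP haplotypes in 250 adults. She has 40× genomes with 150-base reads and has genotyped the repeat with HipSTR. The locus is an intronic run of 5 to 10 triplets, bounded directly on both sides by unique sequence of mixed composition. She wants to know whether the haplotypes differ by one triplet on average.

Reads start at roughly random positions, and each allele receives half the depth C. A read of length R spans a repeat of length L, plus two flanks F, from about R − L − 2F starting positions. Each allele therefore expects (C/2) × (R − L − 2F)/R spanning reads.

Long-read amplicons become necessary when longer alleles shrink that number and Alu flanks hamper mapping. Here L is at most 30 and the flanks are unique. With F = 10, even the longest allele expects about 13 mappable reads. She should apply her usual quality filters and compare the HipSTR calls.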